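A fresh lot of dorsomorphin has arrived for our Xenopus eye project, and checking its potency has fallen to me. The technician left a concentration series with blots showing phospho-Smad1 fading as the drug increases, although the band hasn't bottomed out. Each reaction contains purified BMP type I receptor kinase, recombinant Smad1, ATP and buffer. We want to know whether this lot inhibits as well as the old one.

I should extend the series upward until the signal plateaus and fit an ordinary inhibition curve.

Pushing the dose becomes risky in living animal caps, when retinal fate is being credited to BMP alone. There, high dorsomorphin can lower Activin/Nodal–Smad2 signaling, and truncated type II BMP receptor can do so with BMP only partly inhibited. Because joint blockade favors retina, I'd follow both phospho-Smads and let Smad2 limit the dose, possibly finding no selective window.

These tubes contain one kinase and its substrate, with no Activin/Nodal pathway to suppress. I'll run both lots in triplicate with matched ATP and solvent, within the linear reaction time. After subtracting the no-enzyme background, I'll divide by the vehicle signal and compare half-maximal inhibitory concentrations.

That settles potency. Accounts of pathway overlap in cells vary, so whoever treats caps should check it there. Anyone making retina in another system should also compare with and without Activin/Nodal inhibition, as extended dual blockade can dampen eye-field genes in adherent human embryonic stem cells.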